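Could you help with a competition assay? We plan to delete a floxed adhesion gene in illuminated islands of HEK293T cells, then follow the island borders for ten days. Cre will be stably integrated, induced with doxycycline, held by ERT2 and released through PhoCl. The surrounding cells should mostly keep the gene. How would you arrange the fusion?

Watch how many bonds have to break as you tighten the cage. Anything held by separate tethers stays held until the last one goes, so partial cutting yields disproportionately little free product.

With a PhoCl-ERT2 cage on either side of Cre, your islands could keep the gene, making it seem irrelevant to competition. That design can photoconvert yet fail to recombine in stable, inducible cells, although a truncation at Cre's N-terminus may be responsible rather than the two cuts.

I would use Cre-PhoCl-ERT2-ERT2. Keep Cre full-length and its N-terminus free, and connect the ERT2 repeats with about seven glycine-serine residues. You get extra retention while needing just one cleavage. It still leaks somewhat, so keep expression low and short: begin at 2-10 nM doxycycline for 24 hours and illuminate promptly after washout. Check deletion inside and outside the islands at five to six days.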